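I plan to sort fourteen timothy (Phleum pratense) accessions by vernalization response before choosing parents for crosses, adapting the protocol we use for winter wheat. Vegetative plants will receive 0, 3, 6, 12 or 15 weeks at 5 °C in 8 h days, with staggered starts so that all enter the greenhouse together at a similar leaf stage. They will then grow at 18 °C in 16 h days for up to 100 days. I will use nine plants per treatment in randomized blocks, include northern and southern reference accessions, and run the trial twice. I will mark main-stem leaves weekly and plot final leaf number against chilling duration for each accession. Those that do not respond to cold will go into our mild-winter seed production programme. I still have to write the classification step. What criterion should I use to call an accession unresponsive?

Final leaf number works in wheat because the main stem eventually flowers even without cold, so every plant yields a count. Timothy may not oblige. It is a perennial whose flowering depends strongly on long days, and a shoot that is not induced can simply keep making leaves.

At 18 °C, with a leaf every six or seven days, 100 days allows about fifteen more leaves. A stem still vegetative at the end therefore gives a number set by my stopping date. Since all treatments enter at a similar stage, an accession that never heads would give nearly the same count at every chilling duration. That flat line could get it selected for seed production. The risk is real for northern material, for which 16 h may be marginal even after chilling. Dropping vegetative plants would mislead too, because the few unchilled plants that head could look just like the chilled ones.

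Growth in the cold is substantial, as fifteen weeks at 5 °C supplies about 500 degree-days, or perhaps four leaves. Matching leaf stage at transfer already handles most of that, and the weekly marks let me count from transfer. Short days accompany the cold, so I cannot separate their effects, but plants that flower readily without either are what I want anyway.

Even among stems that do head, must a delay show up as extra leaves? My arithmetic assumes that a stem waiting to flower keeps producing them steadily. Wheat does, but I have not established that for timothy, which could slow its main stem and grow side tillers instead. An unchilled plant might then head a month late with almost the same count as a chilled one. It would pass both a leaf threshold and a simple check for heading by day 100, yet be a poor parent for mild winters.

Since flowering is what I care about, I will classify on it directly, recording days from transfer to heading and the proportions of plants and tillers that head. An accession is unresponsive at 16 h only if, in both runs, it heads as early and as fully without cold as after 12 or 15 weeks. If chilling advances or increases heading it is facultative, and if only chilled plants head it requires cold. Those that never head remain unclassified, and flat leaf counts will not qualify any accession.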